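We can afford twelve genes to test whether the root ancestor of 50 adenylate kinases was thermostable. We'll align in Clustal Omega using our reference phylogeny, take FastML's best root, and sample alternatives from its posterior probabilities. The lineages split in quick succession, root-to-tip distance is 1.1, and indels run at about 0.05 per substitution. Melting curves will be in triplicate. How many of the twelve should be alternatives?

All twelve would descend from one upstream calculation. Replicates made after such a step inherit its errors, so it has to be sound for your particular target, and being a good choice for most targets doesn't ensure that.

Your shared step is the alignment, which the posterior probabilities treat as certain. In old, rapidly radiating families with many indels, Clustal Omega produces worse near-root ancestors when it follows the correct phylogeny, although most other nodes improve. We know this from simulated proteins, and we don't know the cause. Your constructs could all carry the same wrong segments and melt at similar temperatures, and you would report that agreement as robustness.

Realign before dividing the budget. Make MAFFT L-INS-i (`--localpair --maxiterate 1000`) the primary alignment, because it is among the most accurate for the deepest nodes. Make the second with PRANK, which, unlike Clustal Omega, gains from your phylogeny right down to the root. Trim neither, and use the reference tree for marginal reconstruction with likelihood-based indel inference.

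Check the lengths before ordering. A root much longer than the other, or than modern kinases, may contain spurious residues, probably from homologous positions left in separate columns. If both look reasonable, I'd buy the best root from each alignment plus five sampled alternatives from each, and claim thermostability only if it holds in both sets.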